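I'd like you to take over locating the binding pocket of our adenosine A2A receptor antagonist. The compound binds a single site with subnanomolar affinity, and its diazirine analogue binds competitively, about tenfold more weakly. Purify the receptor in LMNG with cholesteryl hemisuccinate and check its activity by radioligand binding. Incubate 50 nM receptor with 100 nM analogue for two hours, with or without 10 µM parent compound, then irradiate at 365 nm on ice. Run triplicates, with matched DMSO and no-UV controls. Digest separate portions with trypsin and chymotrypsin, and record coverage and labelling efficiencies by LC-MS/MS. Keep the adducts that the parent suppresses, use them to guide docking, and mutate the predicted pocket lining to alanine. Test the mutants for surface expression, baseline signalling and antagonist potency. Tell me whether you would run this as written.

Photoaffinity mapping is easiest with a soluble protein that stays folded and digests into well-behaved peptides, so we should check how a membrane receptor measures up. A2A can lose activity in detergent, but LMNG with cholesteryl hemisuccinate is a suitable stabilising mixture, and radioligand binding tells us whether the preparation still has its pocket.

Next comes occupancy. The analogue should have a dissociation constant of a few nanomolar. With 100 nM probe and 50 nM receptor, allowing for depletion, we get roughly 85 to 95 percent occupancy. Micelles may absorb some probe and encourage labelling of lipid-facing surfaces, but the parent is in hundredfold excess and binds about ten times more tightly. It should suppress pocket labelling strongly while leaving incidental labelling largely intact.

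Could we miss the labelled peptide? Transmembrane helices have few trypsin sites, and their fragments are hydrophobic and poorly recovered. However, the separate chymotrypsin digest addresses that weakness, and recording coverage and labelling efficiency lets us distinguish an unlabelled region from one we never observed. Diazirines can also favour acidic residues, so an adduct might sit at the extracellular mouth of the pocket. That is acceptable here, because we use adducts to guide docking and then test the prediction independently.

Finally, alanine substitutions could weaken apparent antagonism by damaging the receptor or altering its activation. Surface expression and baseline signalling help identify those cases, and measuring antagonist potency already entails establishing each mutant's agonist response. A mutant that cannot signal will be uninformative, but the assignment rests on several residues agreeing with the crosslinks. Those assays also test the parent compound in cells, which guards against a pose peculiar to the analogue or to detergent.

I would run this as written. The main remaining risk is too little adduct to assign individual residues, and the planned measurements would make that apparent. I am fairly confident that the design can locate the pocket, though less sure that it will define one exact binding pose.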